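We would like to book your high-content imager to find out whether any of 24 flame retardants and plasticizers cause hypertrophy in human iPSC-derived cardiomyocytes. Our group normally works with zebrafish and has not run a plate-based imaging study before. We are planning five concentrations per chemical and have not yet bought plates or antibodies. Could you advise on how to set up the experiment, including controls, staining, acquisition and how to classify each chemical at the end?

Plan qPCR alongside imaging for every chemical. These flat, immature cells can switch on hypertrophic genes without visibly enlarging, and proBNP staining can miss moderate responses. This may vary by line, so first pilot vehicle, endothelin-1 and a moderate control (10 nM bryostatin-1) at three seeding densities. Screen once both separate reliably from vehicle by qPCR, even if area doesn't change.

- Buy black, optical-bottom 96-well plates and coat with fibronectin. Try 5,000, 10,000 and 15,000 cells per well, allowing a week's recovery, and check RNA yield.
- Dose for 48 hours in serum-free medium at 0.01, 0.1, 1, 10 and 100 µM, solubility permitting, with DMSO matched at 0.1%. Keep stocks in glass to limit plasticizer contamination.
- Run randomized triplicates in at least three independent cell batches, filling edge wells with PBS. Allow nine imaging plates per batch.
- Give every plate six vehicle wells, six with 10 nM endothelin-1, three with bryostatin-1 and three with doxorubicin at 1 to 10 µM for toxicity.
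- Add brefeldin A for the last three hours to retain proBNP, fix in 4% paraformaldehyde, and stain with Hoechst and antibodies against alpha-actinin and proBNP.
- Image at 20× with fixed exposures, aiming for 300 cardiomyocytes per well. Measure cell area, alpha-actinin intensity, perinuclear proBNP and cell count, normalizing well summaries to each plate's vehicle.
- On separate plates, measure NPPA and NPPB mRNA after 24 hours at each chemical's highest nontoxic concentration.

Call a chemical active if either transcript reproducibly exceeds a threshold set from vehicle variability (provisionally 1.5-fold), and hypertrophic if area also rises with concentration, exceeding vehicle by three standard deviations in at least two batches. Call it inactive only if imaging is negative, both positive controls worked and both genes' upper confidence limits fall below threshold. Classify the rest as equivocal (retest these) or cytotoxic. Exclude concentrations causing over 20% cell loss from hypertrophy calls, because survivors spread into gaps.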